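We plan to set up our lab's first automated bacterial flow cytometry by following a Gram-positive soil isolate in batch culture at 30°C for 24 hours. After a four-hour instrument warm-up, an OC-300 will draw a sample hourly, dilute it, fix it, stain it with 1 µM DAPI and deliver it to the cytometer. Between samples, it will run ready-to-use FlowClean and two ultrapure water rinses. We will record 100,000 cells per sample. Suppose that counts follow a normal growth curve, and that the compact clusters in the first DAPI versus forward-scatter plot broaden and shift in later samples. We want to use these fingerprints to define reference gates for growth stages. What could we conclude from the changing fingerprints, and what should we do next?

Can I read the changing fingerprints as growth stages? It is plausible, since cell size and chromosome content change during batch growth, and a Gram-positive isolate might also form chains or spores. However, culture age and time on the instrument increase together, so drift could produce a similar picture.

Could warm-up or sampling noise explain it? Four hours should settle the optics, and 100,000 cells make counting noise negligible for major clusters. Cleaning and two rinses should also limit cell carryover.

Doesn't the normal growth curve validate the run? It supports the counting, but cells can remain countable while their fluorescence and scatter change considerably.

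What, then, have I left untested? I am assuming that the last sample is prepared just like the first. The first may be the only one that does not follow a cleaning cycle. Residual FlowClean or rinse water could alter fixation, permeability or DAPI binding, and I have no measurement showing that two rinses suffice. Reagent aging or dye adsorption in the tubing could also shift the signal.

Would beads settle this? They would reveal optical and flow drift, but would not report on cell staining. I need cells whose biology cannot change, passing through the same preparation.

So what do I conclude and do? For now, I can conclude only that the culture grew and its measured fingerprint changed. Before defining gates, I would fix one batch of the isolate, store unstained aliquots cold, and run them hourly through the full 24-hour automated routine. I would compare the first and last with manually stained aliquots that bypass the OC-300, to separate automation effects from storage or cytometer drift. If only the automated samples broaden, I would correct the rinsing or reagent delivery and repeat the culture. If they stay stable, I would draw provisional gates.

I expect some real growth-related change, but am unsure whether the broadening belongs to it.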